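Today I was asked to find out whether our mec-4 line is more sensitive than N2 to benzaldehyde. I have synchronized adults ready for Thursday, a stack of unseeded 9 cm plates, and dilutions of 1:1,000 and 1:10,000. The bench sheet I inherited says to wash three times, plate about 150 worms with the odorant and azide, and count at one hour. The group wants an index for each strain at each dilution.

Those washes will leave mec-4 huddled for about 15 minutes while N2 follows fresh odor. That could hide the enhancement I'm looking for, and ignoring worms at the origin wouldn't undo the head start.

I'll give both strains 15 minutes on plain plates and check that they've separated, since that estimate comes from one allele. Then I'll spot benzaldehyde and solvent. Azide goes on 5 minutes afterward, so nobody gets trapped before there's odor. At 2.5 hours I'll count only worms paralyzed at the spots and calculate (odor − control) / (odor + control).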